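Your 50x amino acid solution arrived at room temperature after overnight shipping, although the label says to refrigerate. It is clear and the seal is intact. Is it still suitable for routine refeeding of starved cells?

Yes, it should be fine for routine refeeding. Amino acids in solution tolerate a night at room temperature, and the refrigeration instruction is mainly for long-term storage. With a clear solution and an intact seal, you can put it at 2 to 8°C, protected from light, and use it as normal.

A few things are worth checking when you set up the refeed:

1. Look for glutamine on the label. Standard 50x MEM amino acid mixtures omit it, so add it separately, usually to 2 mM, if you want a full response. Nonessential amino acids also generally come separately.
2. Dilute to 1x in your starvation medium, using 1 ml per 50 ml final volume. MEM concentrations are lower than those in DMEM, so 2x is a closer match for many of the amino acids if your cells normally grow in DMEM.
3. Check the pH after dilution, because these concentrates are often acidic. If the medium turns yellow, bring it back to about 7.4 with sterile NaOH.
4. Warm only the diluted medium to 37°C, and keep serum the same during starvation and refeeding. If you include serum, use dialyzed serum so that it doesn't supply free amino acids.

Crystals sometimes form in the refrigerator and usually dissolve with gentle warming and swirling. You would only need a replacement if a precipitate won't redissolve or the solution becomes cloudy or noticeably discolored.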